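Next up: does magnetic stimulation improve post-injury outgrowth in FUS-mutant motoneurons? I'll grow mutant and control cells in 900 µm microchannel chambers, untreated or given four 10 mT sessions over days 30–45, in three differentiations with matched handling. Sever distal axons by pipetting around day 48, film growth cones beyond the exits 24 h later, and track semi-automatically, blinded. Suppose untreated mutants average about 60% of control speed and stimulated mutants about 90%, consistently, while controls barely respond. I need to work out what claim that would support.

The central comparison is between stimulated and untreated mutant cultures, so an artefact must differ between those arms to explain the improvement.

Pipetting could spare some axons or break others inside the channels, giving inconsistent starting positions. That would matter considerably if the readout were length at 24 hours. Speed measured from films does not depend directly on where growth began, and debris does not advance like a growth cone. Spared axons could still move at a different speed, but to produce a 50% increase they would have to be both common and strongly concentrated in stimulated mutant chambers across all three differentiations. With matched injury that is unlikely, and an image of the cleared exits just after cutting would confirm it.

Selection also deserves thought, because only axons that have emerged by 24 hours are tracked. If the slowest untreated mutant axons never appear, that error will not cancel, but it will flatter the untreated group and tend to understate the benefit. A false improvement would require stimulation to eliminate many slow growers, for which there is no indication here. Counting growth cones per channel in the same films would reveal such a loss.

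Finally, the controls may already be growing near their maximum speed. Their small response therefore does not prove that stimulation corrects a FUS-specific defect, although this leaves the improvement within the mutants intact.

The result would support the claim that prior magnetic stimulation improves post-axotomy outgrowth speed in these FUS-mutant motoneurons in vitro, with little effect on controls. Moving from 60% to 90% of control speed is a 1.5-fold increase that closes about three quarters of the deficit, making it a substantial partial rescue. The claim applies to regrowing axons at 24 hours after injury and does not extend to mechanism, sustained regeneration or reinnervation.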